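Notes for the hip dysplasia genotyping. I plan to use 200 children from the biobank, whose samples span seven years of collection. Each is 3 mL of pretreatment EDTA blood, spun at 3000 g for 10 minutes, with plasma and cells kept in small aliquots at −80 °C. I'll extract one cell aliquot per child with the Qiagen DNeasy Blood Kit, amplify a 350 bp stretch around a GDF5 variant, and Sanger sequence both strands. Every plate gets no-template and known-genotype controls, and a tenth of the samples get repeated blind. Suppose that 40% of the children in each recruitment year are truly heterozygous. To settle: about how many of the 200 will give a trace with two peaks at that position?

My first question is whether the oldest samples will still supply enough amplifiable DNA. A child's blood holds roughly 5 to 10 million white cells per mL, each with about 6 pg of DNA, so an aliquot representing just 100 µL of blood contains around 3 to 6 µg. That is within the column's capacity, and even half of it dwarfs the 10 to 20 ng that a PCR needs.

Could seven years of storage use up that margin? At −80 °C, hydrolysis and nuclease activity are extremely slow, and EDTA binds the magnesium that many nucleases need. Freezing ruptures cells, but the DNA generally remains in fragments tens of kilobases long. Even with a pessimistic break every 5 kb, about 93% of templates would span my 350 bp intact. A 20 ng input supplies roughly 3,000 copies of each allele, whereas random allele dropout becomes a concern at around ten or fewer. I would need to lose over 99% of usable template, far beyond what this storage should do.

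I also wonder about inhibitors, since thawed red cells release haemoglobin and the blood contains roughly 5 mM EDTA. But the extraction lyses red cells in fresh blood too, and its washes remove both substances. Even if the eluate held 0.5 mM EDTA, as the kit's elution buffer does, 2 µL in a 25 µL reaction would give 0.04 mM against at least 1.5 mM magnesium. That is too little to matter.

I therefore expect about 80 of the 200 children to show two peaks at the variant position, confirmed on both strands, with no decline in the older collection years. If 40% describes the population from which I draw them, sampling gives a standard deviation of about seven children. An occasional failed reaction may need repeating, but should not shift that proportion.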